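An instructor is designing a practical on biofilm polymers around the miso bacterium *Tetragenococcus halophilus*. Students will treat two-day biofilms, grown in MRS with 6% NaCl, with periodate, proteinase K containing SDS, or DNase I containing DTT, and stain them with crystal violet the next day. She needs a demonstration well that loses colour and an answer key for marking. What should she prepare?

The key follows from how a well gets its colour. Material must survive washing and then bind dye, so the signal is roughly the amount retained multiplied by its dye uptake. A higher product cannot reveal which factor rose. Hence darkening alone demonstrates neither added biofilm nor a missing polymer.

This matters because, in these cultures, periodate and the protease with SDS both darken the wells. A key predicting three decreases would penalise correct work. The DNase I preparation does lower staining.

Next, each addition delivers a reagent together with its buffer. Isolating the reagent's effect therefore requires a control containing that whole buffer, including any SDS or DTT.

The preparation follows:

1. Incubate 96-well plates undisturbed at 30°C for 48 hours.
2. Add 10 µl of each stock or its buffer directly to the wells. For DNase I, the stock is 1 mg/ml in 0.1 M Tris with 1 mM DTT.
3. Wait 24 hours, wash, stain and compare blank-corrected readings.

Make DNase I the demonstration, and award the mark for "reduced staining".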